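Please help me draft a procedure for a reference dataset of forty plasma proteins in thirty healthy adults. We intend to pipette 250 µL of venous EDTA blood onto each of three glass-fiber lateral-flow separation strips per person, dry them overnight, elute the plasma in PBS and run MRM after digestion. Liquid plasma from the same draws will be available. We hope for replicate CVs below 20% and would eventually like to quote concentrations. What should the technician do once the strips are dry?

Two things matter most: where the technician cuts, and correcting each strip for its total protein.

1. Mark the red-cell edge on each strip, then mark 5 mm and 20 mm beyond it. It is tempting to cut as close to the cells as possible, but the first 5 mm yields almost twice the protein per area of the next 15 mm. Recovery slips by about another quarter along that longer stretch, so both marks need to be consistent.

2. Cut out the single 1.5 × 1.7 cm piece between the 5 and 20 mm marks. Leave the first band behind, however clean it looks.

3. Elute every piece in the same volume of PBS. Reserve some eluate for a total protein assay, then digest a fixed volume and run MRM.

4. Normalize every response. Even carefully cut replicates read high or low across proteins together. The gradient may play a part in this, though that link is unproven. Use:

   normalized response = raw response × mean total protein of all strips ÷ total protein of that strip.

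   If the mean were 2.0 mg/mL and one eluate held 2.5 mg/mL, you would multiply all of that strip's responses by 0.8. For proteins that measure well in liquid plasma, expect the average CV to drop by more than half, to about the liquid figure, with the noisier ones coming under your 20% limit.

5. Archive raw responses and total protein values. People really do differ in total protein, and step 4 removes that information.

6. Compare each target with the matched liquid plasma. A minority will differ more than twofold despite good precision. These include hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2, red-cell proteins that read high on strips.

The distances apply to the design on which this gradient is known. If yours is another, first slice three strips from one draw into 5 mm sections, elute in equal volumes, compare raw total protein per area, and start past any high band. Then use one template for all ninety strips, and quote concentrations for the targets that pass step 6.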